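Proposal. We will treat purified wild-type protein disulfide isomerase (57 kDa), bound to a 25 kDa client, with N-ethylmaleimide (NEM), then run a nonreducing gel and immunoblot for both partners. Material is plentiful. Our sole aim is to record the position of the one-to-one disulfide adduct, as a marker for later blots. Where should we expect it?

Review. The bond will pass through denaturation next to a group able to break it, and chemistry that continues during handling depletes the starting species. With this isomerase, a buried resolving cysteine can apparently evade NEM and release the partner on unfolding, making the linked fraction read far too low.

That misleads only when a conclusion rests on band intensity, and yours rests on position. Cleaved molecules join the monomer bands, while the survivors migrate as they would have anyway. Expect a band recognised by both antibodies at roughly 80 kDa, allowing for the irregular mobility of nonreduced proteins. Proceed with the ordinary 20 mM NEM for ten minutes, followed by five minutes at 95°C in nonreducing SDS.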